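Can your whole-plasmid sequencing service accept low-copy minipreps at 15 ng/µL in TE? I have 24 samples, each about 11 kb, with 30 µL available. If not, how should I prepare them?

I'm an AI assistant, so I can't accept samples or confirm a provider's policy, but 15 ng/µL is below what many whole-plasmid services request. A common specification is about 30 ng/µL in at least 10 µL of water or 10 mM Tris. Your 11 kb size normally fits the standard tier. Check the submission page first, because some services accept lower concentrations.

Otherwise, I would do one magnetic bead cleanup, which both concentrates the DNA and removes EDTA that can interfere with library preparation. Measure a few samples by Qubit or a similar fluorescent assay beforehand, because NanoDrop often substantially overestimates low-copy minipreps. If the reading holds, you have 450 ng per sample, which is just enough.

Add 30 µL of room-temperature AMPure XP or equivalent beads to each 30 µL sample, mix gently, and leave for 10 minutes. Separate on a magnet, wash twice with 200 µL of fresh 80% ethanol, and air-dry briefly without letting the pellet crack. Elute in 12 µL of 10 mM Tris, pH 8.5, for 10 minutes at 37 °C. At 80% recovery you will have about 30 ng/µL, with 1 µL to measure and 10 µL to send. Try two samples before committing all 24. A small-elution-volume column also works if rated for 11 kb, but avoid evaporation, which concentrates the EDTA too.

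If there is much less DNA than expected, repeat the preps from 10 mL of culture with doubled resuspension, lysis and neutralisation buffers, eluting in 30 µL of warm Tris. Alternatively, ask about rolling-circle amplification, which needs very little input and may be the easiest route for 24 samples, although it loses reliable information about multimers.

Before shipping, check a few on a gel for chromosomal DNA, which is common in low-copy preps and takes reads away from the plasmid. Tightly capped strip tubes, labelled to match the order form, can travel at room temperature.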